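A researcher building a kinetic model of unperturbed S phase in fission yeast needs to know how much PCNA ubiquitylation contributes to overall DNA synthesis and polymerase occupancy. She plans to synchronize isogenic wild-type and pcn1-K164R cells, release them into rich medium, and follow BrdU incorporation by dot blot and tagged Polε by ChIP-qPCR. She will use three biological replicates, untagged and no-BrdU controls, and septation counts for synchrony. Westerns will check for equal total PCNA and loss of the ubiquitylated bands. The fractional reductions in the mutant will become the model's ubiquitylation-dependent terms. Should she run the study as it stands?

What could make the mutant's reduction mean something other than lost ubiquitylation? Less PCNA could, but the Westerns cover that. Septation counts should reveal a grossly different release. The untagged and no-BrdU samples handle background.

Are the labels harmless? BrdU can stress fission yeast, and a tag can weaken a polymerase. But both strains share them, and a short, low dose limits the stress. An interaction with the mutation is possible, though the control cultures should expose a large effect on cycling.

Does the substitution do only its intended job? This worries me more. Lysine 164 is also a SUMO acceptor, and replacing it changes the surface of the clamp itself. Arginine keeps the charge, but that does not guarantee normal loading or partner binding. The mutant could therefore replicate worse than a cell that merely lacks the ubiquitin, though labs' results on this are mixed. Would the Westerns notice? No. Total PCNA would be equal and the ubiquitylated bands would vanish either way.

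Does that matter here? In a damage survival assay, a small extra defect would be swamped by the loss of lesion bypass. In unperturbed S phase, the true effect is probably modest. An extra defect could make up much of it, and she plans to turn the whole difference into a parameter.

Can she separate the two? Deleting rhp18, which encodes the Rad18 ligase, removes the ubiquitylation while leaving the lysine intact. The double mutant then shows what the substitution does when ubiquitylation is already gone.

I would not run it unchanged. I see a real risk of overestimating the contribution, though I am unsure by how much. She should add the rhp18 deletion and the double mutant to both assays. If all three mutants agree, she can use the fractions. If K164R adds a defect, that excess should stay out of the ubiquitylation terms.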